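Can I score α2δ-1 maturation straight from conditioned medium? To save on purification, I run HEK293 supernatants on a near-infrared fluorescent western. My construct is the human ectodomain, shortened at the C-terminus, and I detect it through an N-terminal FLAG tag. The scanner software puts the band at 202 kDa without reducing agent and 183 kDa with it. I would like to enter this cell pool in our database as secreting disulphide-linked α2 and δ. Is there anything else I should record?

**Best answer:** Record processing as untested. This kind of construct can run about 20 kDa lower when reduced while remaining mostly one chain, whatever detects the band, and your FLAG stays with the large species either way. Reprobe both lanes with a δ-specific antibody. Signal in the reduced main band indicates uncleaved protein. Then purify a little and compare its intact mass by MALDI-TOF with and without DTT. Losing truncated δ removes about 11 kDa plus glycans, whereas a single chain keeps essentially the same mass. Until then, assume it is probably mostly uncleaved.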